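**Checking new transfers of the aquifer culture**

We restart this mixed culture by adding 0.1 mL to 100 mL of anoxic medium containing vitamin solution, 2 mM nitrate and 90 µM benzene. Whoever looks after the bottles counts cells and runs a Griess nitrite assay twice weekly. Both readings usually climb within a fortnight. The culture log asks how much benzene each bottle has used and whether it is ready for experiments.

1. Log early, steadily rising nitrite as "probably little or no benzene used." Other members can produce around half a millimolar first, possibly from vitamins.
2. Do not divide nitrite by 10–15, because that credits their activity to benzene.
3. Run benzene-free and vitamin-free bottles, because the background's size and source need checking in our medium.
4. Measure nitrate too, because degradation tends to begin when nitrite slows and falls behind nitrate loss.
5. Release each bottle only after gas chromatography shows benzene loss beyond uninoculated controls, because identical transfers start at different times.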